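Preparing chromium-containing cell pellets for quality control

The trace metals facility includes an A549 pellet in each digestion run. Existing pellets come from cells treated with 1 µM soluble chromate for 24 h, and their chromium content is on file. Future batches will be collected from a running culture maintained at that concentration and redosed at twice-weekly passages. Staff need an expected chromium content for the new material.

1. Plan provisionally for one third of the filed value. Although cells trap chromium, passaged cultures can settle below their first-day content, even when redosed and growing slowly.
2. Fix harvest density, medium volume and time since dosing, because each may affect the result.
3. Measure weekly for at least two weeks, and assign a value only once readings agree. The expected fraction has little independent support.
4. To make equivalent one-day pellets, multiply 1 µM by the background-corrected ratio of new to filed content. Test doses around that estimate, because uptake is only roughly proportional.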